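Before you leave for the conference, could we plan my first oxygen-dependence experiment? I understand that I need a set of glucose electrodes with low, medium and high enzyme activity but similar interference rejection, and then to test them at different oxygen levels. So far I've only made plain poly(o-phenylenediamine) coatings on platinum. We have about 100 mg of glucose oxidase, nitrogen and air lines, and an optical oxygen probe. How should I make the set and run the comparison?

I'd add enzyme to your coating bath and vary the monomer concentration. Dilute monomer can trap much less active enzyme while still rejecting ascorbate, whereas changing the enzyme concentration may do little. The monomer effect varies between labs, so confirm it in step 3.

1. Make 2 mL baths of 10, 50 and 300 mM o-phenylenediamine in deoxygenated PBS, each with 5 mg/mL oxidase, using 30 mg altogether. Add enzyme last, without bubbling.
2. Coat four wires per bath, plus enzyme-free controls, at +0.7 V versus Ag/AgCl for 15 minutes. Rinse and refrigerate overnight in PBS.
3. Calibrate at +0.7 V in air-saturated PBS with 0 to 50 mM glucose, using stock made the previous day for mutarotation. Group electrodes by measured maximum current, adjusting the middle bath if needed. Compare apparent Michaelis constants too, since glucose access may also change.
4. Test with 0.5 mM fresh ascorbate and keep electrodes with similar rejection relative to bare wire.
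5. In a covered cell, blend nitrogen and air to give roughly 200, 100, 50, 25 and 10 µM oxygen, with the probe beside the electrodes. Run at 0.5 and 5 mM glucose, keeping temperature and stirring constant, and blanket the surface while reading.
6. Return to air to check drift, then compare the oxygen levels that halve each electrode's air-saturated response.

Expect the most active electrodes to falter first, particularly at high glucose. If the groups overlap or rejection differs, dip your plain coatings one, three or six times in 10 mg/mL enzyme and crosslink with glutaraldehyde vapour.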